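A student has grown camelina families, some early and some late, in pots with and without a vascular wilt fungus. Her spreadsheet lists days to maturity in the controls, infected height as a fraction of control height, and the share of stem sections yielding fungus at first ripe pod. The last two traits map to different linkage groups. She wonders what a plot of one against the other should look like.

Different linkage groups do not guarantee a shapeless cloud, because growth and invasion both unfold on the plant's developmental schedule. In standard units, a family maturing at time D has expected relative height r(H,D) × D and expected colonisation r(C,D) × D. Multiply these and average over families. Since D² averages one, timing contributes r(H,D) × r(C,D) to their correlation.

She should calculate that product first. If late families lose more height but admit less fungus, it is positive, and healthier-looking families will tend to be more colonised unless other links offset it. Camelina's signs must come from her own data.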